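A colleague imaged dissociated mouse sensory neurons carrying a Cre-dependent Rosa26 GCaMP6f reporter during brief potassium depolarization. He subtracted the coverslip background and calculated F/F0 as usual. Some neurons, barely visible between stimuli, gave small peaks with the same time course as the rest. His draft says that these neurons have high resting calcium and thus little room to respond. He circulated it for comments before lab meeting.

The draft's explanation fits poorly, because raised resting calcium should brighten GCaMP. Faint neurons with normal timing suggest a shortage of indicator.

Dividing by F0 does not necessarily correct for this. Coverslip subtraction leaves the neuron's autofluorescence, A, alongside its resting GCaMP signal, G. For a true fold change R, he would measure 1 + (R − 1) × G/(G + A). If A is three times G, a ninefold response looks threefold. Nor does Rosa26 guarantee even expression. In chromaffin cells, TH-Cre can label patchily, whereas Sox10-Cre tends to be more uniform.

I recommend these revisions.

1. Show peak ratio against background-subtracted baseline for neurons recorded at identical settings.
2. Quantify time to peak and half-width, and see whether the faint neurons are noisier and bleach more.
3. Immunostain for GFP, and estimate A from reporter-negative neurons. Ionomycin alone will not settle the matter, since A also biases F0/Fmax.
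4. Present counts, amplitudes and kinetics by brightness group, without equating lower ratios with less calcium entry.

The autofluorescence account remains unproven, and chromaffin patterns may not transfer, so he should inspect his own driver's labeling across several mice.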